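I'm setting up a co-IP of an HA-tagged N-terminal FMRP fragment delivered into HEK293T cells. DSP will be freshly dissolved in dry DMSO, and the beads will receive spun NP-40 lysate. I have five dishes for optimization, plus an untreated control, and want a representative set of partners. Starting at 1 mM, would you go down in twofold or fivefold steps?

Best answer: People usually fret about hydrolysed DSP, but your fresh, dry stock covers that.

Look instead at who gets admitted to the measurement. If entry depends on the property being studied, the cases that matter most can vanish beforehand. Hospital statistics have this problem: where heart attack deaths in the emergency department are billed as outpatient visits, inpatient mortality looks flatteringly low.

Your spin is the admission rule. Crosslinking probably knits FMRP assemblies into masses that pellet, so the beads see a depleted sample, and you may decide that the bait has few partners.

Take fivefold steps. It happens that this fragment remains soluble at 1–10 µM DSP, whereas the customary 0.5–1 mM pellets most of it. Halving gets you only to about 60 µM, while the wider series reaches 8 and 1.6 µM. Crosslink for 30 minutes at room temperature, and blot matched amounts of pellet and supernatant, reduced, for bait and endogenous FMRP. Then refine within 0.5–100 µM, beginning near 10 µM, and keep the highest dose that pellets neither protein more than your control does.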